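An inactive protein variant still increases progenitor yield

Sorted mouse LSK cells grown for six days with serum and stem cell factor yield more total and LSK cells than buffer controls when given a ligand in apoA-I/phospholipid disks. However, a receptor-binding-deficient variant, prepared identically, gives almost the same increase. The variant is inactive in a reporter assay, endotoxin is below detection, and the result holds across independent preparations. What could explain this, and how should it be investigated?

The disks themselves are the likeliest cause. Empty apoA-I/phospholipid disks can raise both total and LSK numbers under these conditions, which a buffer control misses and a negative reporter assay doesn't exclude. They supply lipid and exchange cholesterol with cells and serum, but the mechanism is unknown. Less likely are a shared co-purifying contaminant or ligand activity that the reporter doesn't detect.

Compare buffer, empty disks, active disks and variant disks at three doses, matched for apoA-I, phospholipid and residual detergent, and count total and absolute LSK numbers with beads.

If empty disks match, test apoA-I and liposomes separately, then repeat in serum-free medium, where the effect may differ. If they don't, load disks with a mock purification. Activity there suggests contamination and calls for further purification, whereas inactivity points to the ligand, so try receptor blockade.

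Use empty disks as the ligand's baseline from now on, keeping buffer wells to measure the carrier's share. Confirm any gain by colony assay, or transplantation for stem cell claims, since cultured LSK markers can mislead.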